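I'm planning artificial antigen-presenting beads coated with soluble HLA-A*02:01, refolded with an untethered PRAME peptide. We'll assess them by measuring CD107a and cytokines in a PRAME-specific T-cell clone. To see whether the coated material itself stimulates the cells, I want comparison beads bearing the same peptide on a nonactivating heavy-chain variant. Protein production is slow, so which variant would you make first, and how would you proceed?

Activation signals arise when a T-cell receptor engages the peptide and the HLA helices around it, and receptors differ in which residues they need. The common K66A variant silences many but not all, so it could make harmless beads appear stimulatory.

Make V152E first, using mature heavy-chain numbering. It silences a hepatitis B-specific line that still responds to K66A, as well as one unrelated receptor.

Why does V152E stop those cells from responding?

The reason is unsettled. It may remove a receptor contact, or it may change how the peptide is displayed. The loss of activation is established, but only for those two specificities, with single-chain trimers on CHO cells.

Your clone and untethered protein therefore need their own check. Refold wild type and V152E with the PRAME peptide, and match the beads by HLA-A2 staining. Wild-type beads should induce CD107a, IFN-γ and TNF, while mutant beads should resemble beads without HLA. Adopt V152E if that holds, and screen other helix substitutions if activity remains.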